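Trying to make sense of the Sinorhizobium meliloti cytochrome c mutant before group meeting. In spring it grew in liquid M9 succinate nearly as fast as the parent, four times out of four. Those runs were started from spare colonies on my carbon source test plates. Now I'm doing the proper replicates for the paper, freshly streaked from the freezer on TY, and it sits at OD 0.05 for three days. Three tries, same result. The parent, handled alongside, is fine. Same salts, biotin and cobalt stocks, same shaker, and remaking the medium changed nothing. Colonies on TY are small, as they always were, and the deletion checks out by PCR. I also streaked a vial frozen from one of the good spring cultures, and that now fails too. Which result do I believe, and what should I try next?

Believe both. My best bet is that the mutant can grow on succinate once adapted, but struggles with the switch from TY. Your spring inocula came from carbon source plates, presumably minimal medium, while every failure came from TY. A respiratory defect could leave cells short of the energy needed to make that transition, though the mechanism is uncertain. The spring vial failing after TY fits this and argues against a stable suppressor.

Try one passage on M9 succinate agar, made from your broth recipe plus 1.5% agar. Going straight from TY to broth changes the nutrients and moves cells into liquid at once, while the extra plate separates those steps.

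Restreak typical TY colonies of the original stock and parent on both TY and this agar, then inoculate M9 succinate with washed cells at matched OD. Mutant growth only from the minimal plates would confirm that inoculum history matters. Check your notes for which carbon source the spring colonies were on, add that plate recipe if it differs, and include the spring vial too.

If none works, compare washed and unwashed inocula at low and high density, since spring colonies may have supplied more cells or carried over a nutrient. Try bridging through M9 succinate with about 0.01% yeast extract, then subculturing without it. Keep the stalled flasks for a week as well. Rare colonies on minimal plates would point back to selected variants, which would merit sequencing.

If the passage works, take both strains through it for your final replicates and report the TY result too. At group meeting, present it as a likely preculture effect with a direct test planned.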